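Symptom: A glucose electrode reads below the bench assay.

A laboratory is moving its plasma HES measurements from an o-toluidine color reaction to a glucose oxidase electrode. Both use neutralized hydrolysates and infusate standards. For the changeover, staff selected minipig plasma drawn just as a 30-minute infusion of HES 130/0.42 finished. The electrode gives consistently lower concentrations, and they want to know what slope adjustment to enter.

Leave the slope alone, because these samples are unsuitable for matching the instruments. The electrode's enzyme recognizes unsubstituted glucose, whereas the color reaction includes hydroxyethylated units. By the time a half-hour infusion finishes, cleavage and elimination have already caused most of the increase in the polymer's substitution. A color result some 15–30% higher is expected then and for the next four hours.

Test the electrode by adding infusate to ice-cold plasma from an untreated animal. Immediately take it through alkali digestion, ethanol precipitation, acid hydrolysis and neutralization alongside the standards, and read it both ways. If the results disagree, investigate the assays. If they agree while post-infusion samples differ, the evidence favors a change in the starch itself.

Keep o-toluidine for reporting all post-infusion concentrations, including peaks. Use the electrode to follow substitution, calculated as 1 − (electrode glucose/total glucose).

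The size and timing are not well established for other species, starches or rapid boluses. Paired readings during and after infusion will show what applies locally.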